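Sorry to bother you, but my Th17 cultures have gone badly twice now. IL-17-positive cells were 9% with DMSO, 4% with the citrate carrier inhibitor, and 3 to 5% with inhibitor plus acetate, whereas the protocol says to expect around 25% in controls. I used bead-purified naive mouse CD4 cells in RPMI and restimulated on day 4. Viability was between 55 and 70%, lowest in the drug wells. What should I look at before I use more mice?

Fix the controls first, since the drug and acetate results aren't interpretable yet. My best bet is the medium: Th17 differentiation is usually better in IMDM, which supplies more aryl hydrocarbon receptor ligand precursors than RPMI. Include 10% serum and 50 µM 2-mercaptoethanol.

Next I'd suspect the cytokines or stimulation. Use fresh IL-6 (20 to 50 ng/mL) and TGF-β1 (1 to 2 ng/mL), block IFN-γ and IL-4 (10 µg/mL each), and omit IL-2. Coat with anti-CD3 at 2 to 5 µg/mL and add anti-CD28 at 2 µg/mL. Weak restimulation is the third candidate, so use four hours of PMA (50 ng/mL), ionomycin (500 ng/mL) and brefeldin A, with a fixable viability dye.

One mouse should separate these. Check that the cells are over 90% naive, then compare both media with old and fresh cytokines, with and without DMSO, at 100,000 cells per flat-bottom 96-well. Stain for RORγt and Foxp3 too. High RORγt with little IL-17 points to medium or restimulation, abundant Foxp3 suggests too little IL-6 relative to TGF-β, and small cells suggest poor activation. If everything stays low, try another serum lot and add IL-1β and IL-23 at 10 to 20 ng/mL.

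Once controls approach 25%, titrate the inhibitor to a dose that preserves viability and division, keeping DMSO at or below 0.1%, then retest acetate.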